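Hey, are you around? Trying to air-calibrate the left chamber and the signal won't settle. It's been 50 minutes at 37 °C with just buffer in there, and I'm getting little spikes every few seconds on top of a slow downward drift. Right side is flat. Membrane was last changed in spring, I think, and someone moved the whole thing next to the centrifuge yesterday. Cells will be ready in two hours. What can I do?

My best bet for the spikes is a jumping stir bar or a bubble after the move, with the old membrane next and a likely cause of the drift. The centrifuge is less likely because the right side is flat. Two hours is enough, but give the quick checks only 15 minutes.

1. Check the stopper and look for bubbles. Air calibration needs a gas space above the buffer, and a closed chamber drifts down because the sensor consumes oxygen. Stop and restart the stirrer to dislodge anything trapped at the sensor.
2. Watch the stir bar. If it rattles or skips, remove it, clean it, check for debris and make sure the instrument is level. You can also try the bar from the right side.
3. Reseat the left sensor connection, which may have loosened in the move, and make sure it's clean and dry.
4. See whether the spikes stop when the centrifuge is off and unplugged. If so, move it to another bench and outlet.
5. If the spikes or drift persist, change the membrane now. Rinse the sensor, clean it according to the manual, add fresh electrolyte and fit the membrane without wrinkles or trapped air. Remount it and leave it stirring in fresh buffer at 37 °C with a gas space.

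A new membrane often settles in about an hour, although a full sensor service can need overnight. I'd accept the calibration once the signal has been flat for ten minutes, which on an O2k means a slope within about ±1 pmol/s/mL. Redo the zero after a membrane change. You can do that with dithionite after the experiment and apply it afterwards, which keeps dithionite away from your cells.

Calibrate the right chamber in the meantime. If the left is still unsettled 20 minutes before the cells are due, run everything sequentially on the right, harvesting each batch just before its run if you can.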